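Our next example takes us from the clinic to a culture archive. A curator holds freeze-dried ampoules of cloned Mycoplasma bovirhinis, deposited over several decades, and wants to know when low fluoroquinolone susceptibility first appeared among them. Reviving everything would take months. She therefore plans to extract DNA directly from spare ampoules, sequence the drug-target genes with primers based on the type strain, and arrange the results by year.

Her date could come out too late. This species often carries a divergent second gene, parC′, and an early mutant altered there would still give a flawless wild-type parC read. She should design parC′ primers from field genomes and sequence gyrA, parC and parC′ separately for every deposit. The signature to date is a GyrA Ser83 substitution plus a Ser80 substitution in either homolog, in E. coli numbering. Because the evidence for parC′ is correlational and comes from Japan, she should revive the earliest candidates and measure their susceptibility directly.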